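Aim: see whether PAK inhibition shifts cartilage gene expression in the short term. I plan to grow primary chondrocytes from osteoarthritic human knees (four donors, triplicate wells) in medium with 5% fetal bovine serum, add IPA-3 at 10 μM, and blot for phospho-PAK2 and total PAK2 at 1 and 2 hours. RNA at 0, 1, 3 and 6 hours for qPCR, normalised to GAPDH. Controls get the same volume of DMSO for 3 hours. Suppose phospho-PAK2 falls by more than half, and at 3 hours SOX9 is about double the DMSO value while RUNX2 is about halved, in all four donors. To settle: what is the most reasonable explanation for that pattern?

Your 3-hour RNA comparison matches donor, serum, solvent and time, so drift in culture should cancel. The 1- and 2-hour blots lack a time-matched vehicle, but phospho-PAK2 would have to change about twofold on its own to mislead you. That is unlikely unless dosing coincides with fresh serum.

One thing that wouldn't cancel is toxicity, since only the treated cells see IPA-3. However, doubling SOX9 through selective loss would require losing at least half the cells within 3 hours, which is unlikely at 10 μM in serum and would be obvious in the wells and RNA yield. General shutdown in dying cells would tend to lower both short-lived transcripts relative to GAPDH. Likewise, a shift in GAPDH would move both ratios in the same direction, so neither readily explains one doubling while the other halves.

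The other difference is chemical. IPA-3 is a reactive disulfide, and DMSO doesn't control for its effects on other cellular thiols. A redox contribution is possible, but to replace the PAK explanation it would have to produce most of both changes, at a conventional dose that measurably inhibits the intended target beforehand. I would rank it second. The inactive isomer PIR-3.5 or an unrelated inhibitor such as FRAX597 would distinguish the two.

The most reasonable explanation is that IPA-3 inhibits group I PAK activation and thereby shifts expression towards the chondrogenic regulator SOX9 and away from the hypertrophic regulator RUNX2. That suggests PAK activity helps sustain the opposite balance in these osteoarthritic cells, and 3 hours is enough for such transcripts to respond. PAK2 is a good candidate, although IPA-3 also inhibits PAK1 and PAK3, so naming it specifically would take a knockdown.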